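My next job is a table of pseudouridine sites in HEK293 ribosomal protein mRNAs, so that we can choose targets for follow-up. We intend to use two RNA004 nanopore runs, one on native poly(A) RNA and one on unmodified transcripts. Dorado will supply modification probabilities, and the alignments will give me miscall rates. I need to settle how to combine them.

I'll let Dorado occupancy, less the unmodified background, decide entry. A low U-to-C rate won't disqualify anything, since even complete modification leaves some synthetic sites nearly error-free while Dorado still finds them. Because this varies from lab to lab, my first plot will show both measures, native versus unmodified, at several confirmed high-occupancy HEK293 sites with 20 reads or more. If both stay flat, I'll order a synthetic standard before trusting blanks. If miscalls rise clearly, they earn a supporting column. If only Dorado rises, I'll choose targets without consulting miscalls.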